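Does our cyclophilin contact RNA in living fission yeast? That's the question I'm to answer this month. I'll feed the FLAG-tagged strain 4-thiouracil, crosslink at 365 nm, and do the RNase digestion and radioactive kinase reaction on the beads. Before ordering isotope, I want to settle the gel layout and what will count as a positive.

I need lanes for the untagged parent and for no UV, plus a FLAG probe of the very membrane I expose. Checking only the dominant band would miss something like Cyp4, whose label sits on a scarce, slower species. That pattern hasn't been quantified and needn't extend to other cyclophilins.

I'll go down the lane, asking of each FLAG band whether it has label on or just above it that neither control shows. If an upper band also appears unlabeled without UV, attached RNA alone is unlikely to explain its position. It could still be an SDS-resistant complex with an RNA-binding partner.

Any labeled minor band, above all a low one, then needs a cleavage check. I'll compare cells broken directly in denaturant with aliquots of aging lysate, and treat a growing band as a likely product of handling.

If a convincingly labeled minor species is there on direct denaturation, I'll record a candidate RNA-binding subpopulation and work on its identity. Since inefficient labeling can hide binding, I'll mark a blank main band as unresolved.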